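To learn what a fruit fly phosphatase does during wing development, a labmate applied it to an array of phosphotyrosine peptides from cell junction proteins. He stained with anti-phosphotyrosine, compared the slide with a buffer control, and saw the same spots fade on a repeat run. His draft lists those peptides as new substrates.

The claim is premature, because enzyme stuck to a peptide can block the antibody just as reproducibly. He should run an equal concentration of inactive mutant, investigating shared hits since they may be trapped substrates. He should also stain for retained enzyme and see whether stripping both slides with urea before antibody detection restores signal. Above all, he should follow soluble hits by HPLC, alongside a random non-hit and a known substrate, to show dephosphorylated product forming over time. Meanwhile, the draft can claim only candidates with reduced antibody staining.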